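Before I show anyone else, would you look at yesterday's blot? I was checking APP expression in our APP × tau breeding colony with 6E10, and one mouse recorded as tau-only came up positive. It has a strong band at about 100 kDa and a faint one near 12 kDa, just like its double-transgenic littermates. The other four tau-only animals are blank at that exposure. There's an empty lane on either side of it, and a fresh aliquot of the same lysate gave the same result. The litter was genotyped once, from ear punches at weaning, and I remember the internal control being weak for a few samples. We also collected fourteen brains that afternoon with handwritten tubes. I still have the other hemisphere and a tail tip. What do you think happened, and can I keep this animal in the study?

Most likely this is a double transgenic that was misgenotyped, since a weak internal control can mean a false negative. A tube swap is next. The bands fit human APP and its C99 fragment, and the empty lanes and repeat argue against spillover.

Genotype the tail and remaining hemisphere for both transgenes with known controls, and blot a fresh piece of that hemisphere.

- If both tissues carry APP, reclassify the mouse.
- If both are negative and the new blot is blank, the original lysate was swapped or contaminated, so replace it.
- If the tissues disagree, suspect labeling and check all fourteen brains.

You can keep the animal under its confirmed genotype with the correction documented, but exclude it if its identity stays uncertain. Retype the other weak-control samples too.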